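Read hastily, a protein's disappearance from protease-treated bacteria proves that it was on their surface. But engineered proteins can make the envelope leaky, exposing the interior to digestion, while an anchored control survives, possibly because it is harder to reach.

Likewise, the enzyme complex formate hydrogenlyase, purified without oxygen under some hydrogen, stays active but sheds a loosely bound subunit. Hydrogen possibly weakens the contact. In each case, a sturdy feature reassures us while the procedure removes something vulnerable.

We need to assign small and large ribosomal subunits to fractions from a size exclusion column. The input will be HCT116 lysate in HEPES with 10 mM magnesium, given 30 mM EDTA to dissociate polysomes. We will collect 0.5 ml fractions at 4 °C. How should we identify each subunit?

This job involves identifying particles after partly dismantling them, when their weaker attachments may also have failed. EDTA acts like the protease, reaching beyond its target, and healthy absorbance peaks can reassure as falsely as enzyme activity. A blot alone could place a subunit among released proteins.

At this dose, human RPS10 appears to leave the small subunit essentially completely, and RPLP0 partly leaves the large one.

1. Run treated and untreated lysate, keeping even the late fractions.
2. Locate subunits in each run by absorbance and intact 18S and 28S rRNA.
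3. Blot every fraction beside input, expecting released RPS10 to elute late.
4. Adopt only markers that follow their rRNA after EDTA.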